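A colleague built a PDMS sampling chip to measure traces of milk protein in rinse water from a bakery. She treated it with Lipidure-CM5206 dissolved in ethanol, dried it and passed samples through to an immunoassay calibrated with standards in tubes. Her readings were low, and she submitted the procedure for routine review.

Those readings could reflect protein left inside the chip, because ethanol-applied Lipidure may barely protect PDMS. She should coat a bonded chip with 0.5 wt% polymer in ethanol/chloroform, mixed 1:9 by volume. Chloroform swells the walls and probably locks the polymer in, and the protection persists through ethanol cleaning. Using a fume hood and glass equipment, she should fill briefly, drain, dry to steady weight and rinse. Evidence beyond albumin is lacking, so she must recover a known trace standard through the chip before trusting low results.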